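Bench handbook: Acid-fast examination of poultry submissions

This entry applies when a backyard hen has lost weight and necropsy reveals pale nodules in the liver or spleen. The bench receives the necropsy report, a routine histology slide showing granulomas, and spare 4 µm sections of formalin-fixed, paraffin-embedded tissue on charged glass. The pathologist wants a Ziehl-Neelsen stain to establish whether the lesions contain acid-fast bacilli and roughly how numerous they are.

1. Check what is on the slide, because this determines its preparation. Drops of mycobacterial broth adhere poorly with heat alone, and need UV-C afterward to make the medium's albumin hold them. These bacilli lie within fixed tissue on adhesive glass, so the ordinary histology procedure applies.
2. Bake the sections at about 60°C for an hour to remove trapped water and secure them. Add no UV exposure, since there is no broth film to anchor and irradiation can reduce acid-fastness.
3. Dewax and rehydrate through graded alcohols, because paraffin keeps the dye out.
4. Apply carbol fuchsin, differentiate in acid-alcohol and counterstain lightly with methylene blue. Heavy blue can mask red rods.
5. Carry a known positive section through the same run, so that a staining failure will be recognized.
6. Search the granulomas under oil and describe the bacilli as rare, moderate or numerous. If there are none, report "none seen," because a thin section can miss a sparse infection.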